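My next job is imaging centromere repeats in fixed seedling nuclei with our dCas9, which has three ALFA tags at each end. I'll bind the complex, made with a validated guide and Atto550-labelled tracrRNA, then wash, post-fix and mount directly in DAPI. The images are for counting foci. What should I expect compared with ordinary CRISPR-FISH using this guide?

A bad guide would be the usual fear, but this one is validated. What catches my eye is the short array of binding sites, since a probe that gets its light by recruiting detectors can be dim for want of places to put them.

That matters when ALFA tags are stained with minibody and secondary antibody. Signal then climbs almost proportionally from three to twelve tags, making six per end twice as bright as three. Short linkers don't help, and twelve per end give weaker foci with more background.

But all that gain needs antibodies on the tags, and my slides get none. My dye is on the RNA, so extra tags would add no fluorophores. I expect red foci much like those of ordinary CRISPR-FISH, and I'll use the existing protein as planned.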